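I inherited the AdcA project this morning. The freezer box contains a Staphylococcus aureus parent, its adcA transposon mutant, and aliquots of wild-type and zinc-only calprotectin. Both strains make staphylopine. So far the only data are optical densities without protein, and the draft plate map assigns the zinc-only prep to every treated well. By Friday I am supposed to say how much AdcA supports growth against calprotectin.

What will my mutant depend on? It needs staphylopine to fetch zinc, and the manganese and iron left free by the variant may get in the way. I could create an AdcA requirement simply through my choice of reagent.

I'll redraw the map around wild-type doses. With R as blank-subtracted treated density over untreated density, I'll report 1 − R(mutant)/R(parent) at each dose.

Support for the variant effect is sparse, so spare wells can test it here. Those numbers will get their own panel, since they describe different metal conditions.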